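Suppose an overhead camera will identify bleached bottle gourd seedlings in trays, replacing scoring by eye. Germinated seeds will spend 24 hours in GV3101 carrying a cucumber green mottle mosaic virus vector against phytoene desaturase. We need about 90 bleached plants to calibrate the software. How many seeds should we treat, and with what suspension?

The camera records bleaching only where silencing took hold. If N seeds each yield a bleached plant with probability p, the expected count is Np, so N = 90/p.

It is tempting to assume that p rises with bacterial density and to use the injection standard, OD600 1.0. In this soak, however, p is roughly 0.25 at 1.0 and roughly 0.9 at 0.4. That means about 360 seeds against about 100, before allowing for losses. Imaging cannot recover plants that were never silenced. Soak at 0.4, using 100 seeds plus spares.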